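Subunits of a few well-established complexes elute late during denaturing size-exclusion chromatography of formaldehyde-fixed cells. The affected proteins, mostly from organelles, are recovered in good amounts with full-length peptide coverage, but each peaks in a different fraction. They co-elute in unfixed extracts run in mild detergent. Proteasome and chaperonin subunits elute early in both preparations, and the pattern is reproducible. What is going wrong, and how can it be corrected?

These complexes are most likely undercrosslinked, so the denaturant separates their subunits and each elutes at its own size. Good recovery and full-length coverage argue against insolubility and degradation, while native co-elution shows that the complexes exist. The proteasome and chaperonin are flattering controls, being accessible and rich in subunit contacts. Organelle complexes may see less effective fixation, and membrane-embedded interfaces offer few reactive residues.

Sort the affected proteins by compartment. Complexes in or facing the mitochondrial matrix, such as the small mitoribosomal subunit and Complex I, can run as monomers even after heavy fixation that preserves cytosolic and many membrane complexes. Whether access or chemistry is to blame is uncertain, and more formaldehyde may not rescue them.

Titrate the formaldehyde upwards, trying your current condition alongside roughly two and four times that concentration, up to about 6%, for 10 to 30 minutes. Use fresh methanol-free stock on washed cells in PBS, since serum and amine buffers consume it, and keep the temperature and cell density constant. Also check for heating during extraction, which reverses crosslinks and hits sparsely linked complexes first. Stay at or below about 37°C until after SEC.

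The quickest screen is an immunoblot of unboiled samples for two or three subunits from each affected compartment, with a proteasome subunit and unfixed cells as controls. Choose the lowest dose that moves most of the monomer into larger species, then confirm co-elution by SEC. Check the pellet and void volume too, because overfixation sacrifices recovery and resolution.

If more formaldehyde doesn't help, fix isolated organelles or the mild detergent extract. Success there points to poor access in intact cells, whereas continued failure suggests that the interfaces don't suit formaldehyde. In that case, try a longer, membrane-permeable crosslinker, such as 1 to 2 mM DSG or DSP for 30 minutes before formaldehyde, omitting reducing agents with DSP. Rescue isn't assured, so repeat the blot first.

For complexes that still resist, use native SEC or blue native PAGE in the detergent that already works, and don't interpret their late elution in the denaturing data as disassembly in the cell.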